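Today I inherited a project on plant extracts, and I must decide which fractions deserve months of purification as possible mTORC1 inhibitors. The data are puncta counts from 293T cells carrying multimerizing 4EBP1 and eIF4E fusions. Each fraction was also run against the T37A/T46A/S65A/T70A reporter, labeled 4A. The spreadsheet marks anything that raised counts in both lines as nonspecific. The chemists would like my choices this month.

My choices depend on that "nonspecific" column, and I cannot trust it. The 4A reporter can still gain puncta when mTORC1 is shut down, so our best fractions may be among the rejects. I am restoring them first. Additional phosphorylation is the likely explanation, but the sites are inferred and unmapped, so simply adding S83A would be a gamble.

I need a control that is already fully on. I will order 4EBP1 with alanine at every serine and threonine, the main four included. Turning the RAIP docking motif, residues 13–16, into alanines is another route, though less is known about it.

A saturated control could conceal fractions that merely aggregate proteins, so I also want the nonbinding Y54A/L59A mutant. Aspartates at the main sites would leave some response at high expression. One more construct will retain the main four sites and lose all other serines and threonines. If it behaves like wild type, heavy mutation is not itself causing clusters.

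Each construct gets vehicle or Torin1, starting at 50 nM for about 12 hours. Since 293T cells are less sensitive than U2OS, I will settle the conditions on wild type, aiming for roughly 70–90% positive cells. I will vary expression with an inducible promoter and compare equally bright cells, about 50 in each of three replicates. Positive will mean more than ten puncta, adjusted for our background. The always-on line passes only if vehicle scores as high as Torin1.

The evidence rests on one cytosolic design, and other groups have had mixed outcomes, so I will measure our own 4A response alongside.

Finally, I will retest the fractions and blot endogenous phospho-S6K and phospho-4EBP1, because phosphatase effects can also produce puncta. Slow washout will disqualify nothing, as real puncta can linger for hours. The chemists get fractions that raise wild-type puncta, leave Y54A/L59A diffuse and lower both phosphorylation signals.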